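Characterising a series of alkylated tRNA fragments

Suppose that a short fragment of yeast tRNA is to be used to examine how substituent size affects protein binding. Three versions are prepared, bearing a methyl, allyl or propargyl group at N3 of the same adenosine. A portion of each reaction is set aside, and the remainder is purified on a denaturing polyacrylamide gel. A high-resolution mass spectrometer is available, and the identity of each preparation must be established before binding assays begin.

Adding the substituent's mass to that of the RNA predicts only the initial product. Alkylation at N3 makes C2 electrophilic, and attack by water opens the six-membered ring. The formamide so produced can lose its formyl group to give a stable N-alkyl aminoimidazole.

Begin by calculating three shifts for each group. For an alkylation increment Δ, these are Δ, Δ + 18.01 and Δ − 9.98 Da.

| Group | Intact | Formamide | Aminoimidazole |
|---|---|---|---|
| Methyl | +14.02 | +32.03 | +4.03 |
| Allyl | +40.03 | +58.04 | +30.05 |
| Propargyl | +38.02 | +56.03 | +28.03 |

Next, and most importantly, choose the values that fit the sample's history. Propargylated RNA reads +38 Da when freshly made and +28 Da after the gel, with essentially no formamide remaining. Methyl and allyl adducts convert incompletely and may contain all three forms. The members of this series may therefore differ in the base itself as well as in substituent size.

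Record spectra of unmodified RNA, fresh crude material and purified product. A loss of 10 Da across purification indicates ring opening with deformylation. In the propargyl sample, +28 Da should not be assigned to two methyl groups, an added formyl group or a broken alkyne. Verify the alkyne by copper-catalysed reaction with biotin azide, which should retard the band on a gel.

Resolve any remaining doubt by digestion to nucleosides and positive-mode LC-MS. For propargyl, extract m/z 296.13 (aminoimidazole), 324.13 (formamide) and 306.12 (intact). At 260 nm, a diminished adenosine peak may be the only sign of reaction, because the product seems to absorb weakly and can co-elute with guanosine. A persistent 306.12 signal calls for comparison with the retention times of stable N1, N6 and 2′-O standards.

This mechanism is inferred from short RNAs, and neither its rate nor the responsible purification step is known. With other workups, search for every form. Deaza and deoxy analogues behave differently and need separate treatment.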